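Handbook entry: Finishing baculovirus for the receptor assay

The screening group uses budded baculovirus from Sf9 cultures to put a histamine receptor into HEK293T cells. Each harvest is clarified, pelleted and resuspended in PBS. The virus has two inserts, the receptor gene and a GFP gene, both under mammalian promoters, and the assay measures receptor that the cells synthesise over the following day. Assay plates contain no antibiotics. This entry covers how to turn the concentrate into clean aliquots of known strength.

The usual finish is to filter the concentrate and titre it by reporter expression. Its flaw appears when the virus must deliver soluble protein trapped between its nucleocapsid and envelope. Filtering such a concentrate can severely reduce protein delivery while the titre barely moves, possibly because the envelope is sheared. Those stocks are filtered only while dilute.

The receptor virus has only to deliver genes, since the target cells make the receptor themselves. DNA delivery tolerates filtration, so finish this stock in the ordinary way.

1. Check that the pellet is fully resuspended, keeping it on ice. Clumps block membranes and take virus with them.
2. In the cabinet, pass the concentrate through a sterile 0.45 µm PVDF filter. This removes debris and lowers the risk of contamination at little cost in titre.
3. Dispense into sterile tubes and culture a sample, because this pore size does not guarantee sterility. Remake any batch that shows growth.
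4. Add serial dilutions to a known number of HEK293T cells and spin at 600 × g for 30 minutes. Spinning improves transduction, and the series provides doses below saturation.
5. Measure GFP by flow cytometry at 24 hours, which gives the cells time to express it.
6. Find the volume of stock that turns 10% of cells green. Transducing units per mL equal 0.1 times the cell number, divided by that volume in mL. At this low dose, most positive cells have received a single unit.
7. Hold working aliquots at 4 °C for up to two weeks. For longer storage, add 5% glycerol and freeze at −80 °C. Recheck a thawed aliquot, since freezing can lower activity.

No separate protein delivery test is required. The GFP titre measures gene transfer, which is exactly what the receptor assay depends on.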